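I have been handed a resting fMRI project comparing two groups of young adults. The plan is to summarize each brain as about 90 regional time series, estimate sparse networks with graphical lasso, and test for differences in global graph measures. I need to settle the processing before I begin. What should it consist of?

I should regress the global signal out of every regional series before fitting, and keep an unregressed version for comparison. With young adults, 90 regions and 24 motion terms already removed, graphical lasso still leaves global metrics correlated with head motion. This is prominent at about 5–25% density and weak in denser graphs. If one group moves more, I could read that as different organization. Making the global signal an extra node leaves the correlations unchanged, while prior regression weakens them.

1. I'll regress out linear and quadratic drift, white matter and cerebrospinal fluid signals, and the Friston 24 terms, then filter to 0.01–0.1 Hz.

2. In one copy, I'll regress each series on the global mean and keep the residuals. Either the region mean or the voxel mean will do, and the voxel mean can come out before or after filtering.

3. For both copies, I'll tune each person's penalty to matched densities of 2–50% in 2% steps.

4. At my working densities, I'll correlate every metric with mean framewise displacement across people and calculate confidence intervals. This matters especially if I change the atlas, scrub volumes or include heavy movers, where the benefit hasn't been demonstrated.

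5. If the plain fit gives correlations close to zero with narrow intervals, I don't need regression for motion. Otherwise, I'll use it where it weakens them.

6. For anything left, I'll try mean framewise displacement and mean brain-wide connectivity as group-level covariates. They help with full-correlation graphs, but I don't know that they help graphical lasso or preserve real effects.

Lower motion dependence won't tell me which network is more accurate. Regression may clear an artifact, or it may discard neural differences between people who move more and less. My report will therefore give both versions, their remaining motion correlations, and any change in the hubs or the group effect.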